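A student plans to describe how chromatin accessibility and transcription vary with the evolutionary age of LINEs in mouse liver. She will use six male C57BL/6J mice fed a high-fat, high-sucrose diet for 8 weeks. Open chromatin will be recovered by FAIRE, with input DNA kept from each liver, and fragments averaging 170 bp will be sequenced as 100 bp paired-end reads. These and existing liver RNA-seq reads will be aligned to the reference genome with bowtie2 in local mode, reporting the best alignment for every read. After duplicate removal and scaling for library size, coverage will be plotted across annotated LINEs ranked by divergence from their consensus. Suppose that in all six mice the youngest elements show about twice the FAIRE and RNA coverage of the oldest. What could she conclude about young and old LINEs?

She could conclude that the youngest LINEs, as a group, are on average more accessible and better represented in RNA than the oldest in these livers. She could not say which young copies are responsible, or whether most of them take part.

Young copies are so alike that many read pairs will fit several equally well, which raises the question of whether mapping created the difference. Her settings report one alignment per read, with ties broken essentially at random. Ambiguous reads are therefore neither discarded, which would depress young elements, nor counted repeatedly, which would inflate them. A read from one young copy will usually land on another young copy, so misplacement largely preserves the group average. Old copies have diverged from one another, but they still match their own reference sequences and map well, particularly since C57BL/6J is the reference strain.

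To produce a twofold excess, young elements would have to gain reads on a large scale, for example because about half their copies were missing from the assembly. That is unlikely in this strain, and her input DNA provides a direct check, since it would show the same excess.

What random placement does remove is resolution. A minority of very active copies would have their reads spread across silent relatives, making them all look moderately active. She should therefore report the roughly twofold difference by age group or subfamily.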